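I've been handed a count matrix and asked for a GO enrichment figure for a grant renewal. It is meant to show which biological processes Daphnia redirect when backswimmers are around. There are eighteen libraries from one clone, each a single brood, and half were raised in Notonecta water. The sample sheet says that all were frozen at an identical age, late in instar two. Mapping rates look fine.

The figure can only be as good as my gene list, and I don't yet know that these broods were equally close to shedding. Age won't tell me. If more Notonecta broods fell short of premolt, a plain contrast would pick up the molting program, and I'd present "cuticle" and "proteolysis" as defenses.

So I need kkv and nvd1 first, since both climb as the molt approaches. I'll shade a PCA of the top 500 variable genes by their levels, label any sub-stages, and count each treatment's broods in them. Only sub-stages with replicates on both sides get a contrast, and I'll record what I drop. With no split, I drop nothing.

Finer differences go into a covariate, the first principal component of those two genes after variance stabilization. My list then comes from a likelihood-ratio test, with `~ phase + treatment` as the full model and `~ phase` as the reduced one. If the groups' scores don't overlap, I can't attribute the list to the cue.

I'll run enrichment with and without adjustment, leaving cuticle and protease genes in because many also respond to predators. Adjustment would hide a cue-induced delay, which is plausible but unproven, so I'll also test phase as an outcome.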